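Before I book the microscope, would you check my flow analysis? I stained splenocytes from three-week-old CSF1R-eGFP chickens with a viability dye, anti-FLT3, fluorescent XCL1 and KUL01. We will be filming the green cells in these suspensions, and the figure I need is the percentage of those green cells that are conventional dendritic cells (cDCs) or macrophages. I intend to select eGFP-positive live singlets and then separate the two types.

Gate on eGFP-positive live singlets as you intended, including the dim positives. Starting there causes trouble when the goal is total splenic cDCs, because about a fifth show little or no reporter despite normal surface CSF1R. Your question concerns the makeup of the green population, so non-green cDCs belong in neither the numerator nor the denominator. Within your gate, count FLT3-high XCR1-positive cDCs and KUL01-positive macrophages, and divide each count by the eGFP-positive live singlet count. Label the results as percentages of reporter-positive cells, and go ahead with the booking.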